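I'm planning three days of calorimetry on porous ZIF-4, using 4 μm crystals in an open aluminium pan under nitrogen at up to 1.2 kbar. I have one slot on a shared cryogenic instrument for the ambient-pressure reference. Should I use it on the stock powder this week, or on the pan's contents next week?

Your sample will be steeped in something assumed to do nothing, and at high concentration even weak interactions count. Phosphate buffer, for instance, shortens the working life of some copper enzymes while supposedly just holding pH.

Your equivalent is nitrogen entering the pores. With a stock reference, you would attribute its damage to pressure itself. Well short of published collapse limits, hours of exposure lastingly raise ZIF-4's transition by about 50 K, probably through trapped gas, and leave much of it inactive, some as a dense polymorph.

So use the pan's contents, which will be a new material. Scan widely for a weak peak near 190 K. Before normalising or combining anything, get quantitative diffraction above and below that transition to establish how much still transforms.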